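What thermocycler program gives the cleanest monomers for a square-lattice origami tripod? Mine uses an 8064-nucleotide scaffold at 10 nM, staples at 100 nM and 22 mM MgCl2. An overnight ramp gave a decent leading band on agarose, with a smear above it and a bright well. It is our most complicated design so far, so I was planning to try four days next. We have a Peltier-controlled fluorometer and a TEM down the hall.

Reading that smear as unfinished folding could send you the wrong way. Complex origami can fold in 1–4 hours within a narrow temperature window, sometimes above 60 °C. Further warm incubation appears mainly to produce multimers and aggregates, probably through association of finished structures. Measure where your tripod folds and spend your time there.

1. Put your normal mixture in the fluorometer. Set excitation and detection to the same wavelength, around 350 nm, correcting any monochromator offset, so that you record scattered light.
2. Denature at 65–67 °C. Cool in 1 °C steps, recording for about 30 minutes at each. High readings at the start may be bubbles.
3. Mark the steps with large rises. Free staples scatter little, and folding roughly doubles the scaffold's mass, so expect a signal very roughly two to three times higher overall. Use slow cooling only, because melting occurs higher and fast cooling shifts the apparent window lower.
4. Make each dwell cover the time to plateau. Allow 10–30 minutes for fast steps and about an hour where the signal keeps climbing.
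5. Program 15 minutes at 67 °C, the window steps, and quick cooling to 4 °C. Leave off the slow tail, since that is where finished tripods sit warm together.
6. Check the leading band, slower bands and wells on a gel, and image the extracted monomers, because scattering cannot distinguish them from aggregates. If folding is incomplete, revisit the window and dwells. If multimers dominate, cut warm time below the window.

If you cannot measure, use a window established for this design. Failing that, square-lattice strut designs can start with 67 °C for 15 minutes, 65 to 58 °C at 30 minutes per degree, then quick cooling. That takes about 4¼ hours and would miss a design that folds lower.

The evidence is qualitative and limited to a few designs, so some structures may need longer. Run your overnight product in the next lane to judge the gain.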